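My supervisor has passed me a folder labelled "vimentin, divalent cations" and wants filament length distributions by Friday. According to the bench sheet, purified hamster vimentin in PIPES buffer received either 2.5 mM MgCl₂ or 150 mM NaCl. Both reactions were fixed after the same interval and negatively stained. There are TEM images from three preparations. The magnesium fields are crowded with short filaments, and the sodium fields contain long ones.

A rushed histogram would understate the NaCl lengths, because long filaments are more likely to cross the image edge and be discarded or recorded as fragments. I need to handle those consistently.

Should I also doubt that the grids represent the reactions? I would with zinc, which can gather vimentin into very large bundles while grids show only sparse, irregular scraps. Then I would assemble it on a slide and inspect it unwashed by differential interference contrast. But the divalent cation here is magnesium. It gives short filaments that TEM readily shows, and these crowded fields fit that. A light microscope would not resolve them anyway.

So I'll use the micrographs as planned. I'll check the scale calibration, code the filenames, select fields at random and trace filament contours. Anything crossing an edge gets flagged as a minimum length, and I'll request montages if that happens often. I'll plot each preparation separately and compare the salts with the three preparations as my replicates.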